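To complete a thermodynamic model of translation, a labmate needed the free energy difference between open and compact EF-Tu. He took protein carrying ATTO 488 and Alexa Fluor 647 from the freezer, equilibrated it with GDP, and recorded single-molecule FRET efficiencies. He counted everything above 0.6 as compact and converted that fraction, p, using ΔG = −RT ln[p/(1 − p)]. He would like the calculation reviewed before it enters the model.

High FRET from thawed EF-Tu does not always represent the compact state. Even flash-freezing in 25% glycerol can unpredictably add molecules at efficiency 0.9–1. His threshold would include them, making compaction look too favorable despite correct algebra. He should obtain p from freshly labeled, never-frozen protein and recalculate ΔG. Frozen stock should be a backup, with each aliquot accepted only when its GDP fraction above 0.9 agrees with fresh samples within their replicate variation. The artifact has no established size, so he cannot subtract a standard correction.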